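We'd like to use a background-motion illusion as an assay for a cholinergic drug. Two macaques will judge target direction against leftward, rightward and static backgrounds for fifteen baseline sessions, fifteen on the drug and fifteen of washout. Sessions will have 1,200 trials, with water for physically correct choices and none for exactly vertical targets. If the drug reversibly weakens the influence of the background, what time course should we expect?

Your readout is a systematic error, and the subjects have weeks in which to profit from correcting it. When mistakes pile up on one side of a choice, reward teaches a lean toward the other side. Reports then change even though perception stays put.

Withholding water at vertical doesn't prevent this. A background that pushes appearance rightward still makes the monkeys miss slightly leftward targets, so they gain by choosing left more often against it. Expect the measured illusion to fall with or without the drug, perhaps substantially within twenty or thirty sessions, depending on how fast they learn. The drug period will look weaker than baseline, and washout will probably fail to restore it. An inert compound could seem to have a lasting effect.

For an interpretable time course, put the division between rewarded answers at each animal's own perceived vertical from the first baseline day. Train to unbiased performance on the static background, then interleave all three. After each trial, update a joint fit containing a perceptual shift per moving background and a decision bias common to all. Use only the shifts as reward boundaries. Give them informative priors, broad enough to admit a drug effect, and confirm on simulated learners that the code recovers a shift two standard deviations from its prior. Animal evidence for this method is still thin, so check for a baseline trend before dosing. A reversible effect should then appear as a dip that recovers.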